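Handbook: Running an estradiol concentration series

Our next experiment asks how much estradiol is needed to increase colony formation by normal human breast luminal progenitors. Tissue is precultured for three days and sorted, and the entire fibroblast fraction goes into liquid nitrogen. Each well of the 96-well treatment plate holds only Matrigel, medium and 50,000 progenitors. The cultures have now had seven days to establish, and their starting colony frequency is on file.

Irradiated fibroblasts sharing a gel can lift the untreated baseline enough to obscure estradiol's contribution. These wells contain none, and they are dense enough to last without support, so run an ordinary concentration series.

1. Treat for seven days in phenol red-free medium without pituitary extract, matching ethanol across doses so that only the hormone varies.
2. Include vehicle, 10 nM estradiol, and 500 nM fulvestrant with and without that dose. These establish the baseline and test receptor dependence.
3. Dissociate the gels and run identical colony assays on feeders, so that all doses share one readout.
4. Plot colonies per epithelial cell plated against dose, relative to vehicle. No stromal contribution needs separating out.
5. Assay ESR1, H19, GREB1 and PGR in hormone-deprived spare gels after a 24-hour exposure, optionally adding a seven-day exposure. Although PGR induction is typical, the responding genes vary, so never discard wells solely for unchanged PGR and TFF1.
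6. Verify the curve in another preparation before adopting a dose, since laboratories have had mixed results with this response.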